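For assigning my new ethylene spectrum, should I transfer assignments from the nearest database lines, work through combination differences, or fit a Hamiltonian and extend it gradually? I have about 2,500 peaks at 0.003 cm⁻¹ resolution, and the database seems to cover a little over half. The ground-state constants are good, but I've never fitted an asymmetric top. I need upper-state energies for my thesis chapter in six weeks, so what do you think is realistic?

Use the database assignments as starting points and confirm them by ground-state combination differences. That is realistic in six weeks and gives upper energies directly, as line position plus calculated lower energy.

Spend a week calibrating and matching within about 0.001 cm⁻¹, checking intensities too, because the nearest line is often wrong. Take two more to confirm and extend series with Loomis-Wood plots, accepting levels where at least two transitions agree within about 0.0005 cm⁻¹. Flag single-line levels as tentative.

In week four, try PGOPHER with the ground constants fixed, but stop if residuals stay systematic, since ethylene's Coriolis interactions can take months to model. Keep the last fortnight for writing. Leaving several hundred peaks unassigned is perfectly respectable.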